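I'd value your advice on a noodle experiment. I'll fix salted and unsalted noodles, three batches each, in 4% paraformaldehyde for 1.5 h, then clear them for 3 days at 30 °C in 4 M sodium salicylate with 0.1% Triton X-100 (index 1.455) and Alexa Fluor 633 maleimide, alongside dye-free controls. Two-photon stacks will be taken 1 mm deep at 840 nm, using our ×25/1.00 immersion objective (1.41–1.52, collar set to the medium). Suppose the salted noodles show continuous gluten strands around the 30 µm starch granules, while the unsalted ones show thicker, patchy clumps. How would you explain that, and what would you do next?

My first reading is that salt has changed how the gluten develops. It screens charges on the proteins, altering their association and slowing hydration, and generally gives a stronger dough whose gluten draws out into strands during mixing and sheeting. Without it, the same processing can leave the protein less evenly spread, which fits your patchy clumps.

I do wonder about imaging through a millimetre of dough, since scattering or index mismatch could broaden the focus and merge fine strands into apparently thicker ones. But your medium, at 1.455, is within the objective's range, and the collar is set for it. At 840 nm and NA 1.00, I'd estimate resolution of roughly 0.4 µm laterally and 1.5 µm axially. Even if that worsened two- or threefold at depth, it would remain small beside a pattern organised around 30 µm granules. You might lose the finest fibrils, but a continuous network would not turn into separate clumps.

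The blur would also have to be much worse in the unsalted noodles. Both kinds are mostly the same starch and protein, and after three days in 4 M salicylate the original salt difference will be negligible optically. Seeing continuous strands in the salted samples tells you that this preparation and objective can resolve them.

Next I'd quantify strand thickness, branch density and the fraction of gluten in the largest connected component, using matched depths and the same segmentation, with batch as the replicate. Then I'd run a salt series, say 0, 1, 2 and 4% of flour weight, holding water, mixing and resting constant, and pair the images with tensile tests to see whether continuity tracks strength and extensibility. I'd take your result as a real structural difference, with salt promoting a more continuous, evenly distributed gluten network.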